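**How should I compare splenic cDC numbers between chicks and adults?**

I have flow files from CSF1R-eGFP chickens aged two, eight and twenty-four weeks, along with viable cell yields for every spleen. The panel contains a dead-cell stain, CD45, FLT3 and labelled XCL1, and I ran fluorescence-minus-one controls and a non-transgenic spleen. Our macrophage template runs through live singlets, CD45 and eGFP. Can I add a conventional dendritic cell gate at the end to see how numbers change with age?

**Best answer:** Attach the new gate one level higher, directly under CD45. The transgene is an imperfect guide to CSF1R protein, and in young birds around one splenic cDC in five is eGFP-negative or low while displaying the usual amount of receptor. Your template would discard those cells before you saw them.

Check that your scatter gate takes in leukocytes broadly. Then display every live CD45-positive singlet with FLT3 on one axis and XCL1, which detects XCR1, on the other. Select the FLT3-high XCR1-positive population, taking the XCR1 cutoff from your fluorescence-minus-one tube and the FLT3 cutoff from the bottom of the bright cluster. Weaker FLT3 staining brings in other cells.

For each spleen, cDC number = (cDC events ÷ live singlet events) × viable cells recovered.

Now you can look at eGFP within the cDCs, with the non-transgenic spleen defining background. Both fractions belong in the total. Reporter-negative cDCs occur in older birds too, but their share at different ages is poorly established. Record it for every bird, since a changing share could make an eGFP-gated count suggest a false age trend.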